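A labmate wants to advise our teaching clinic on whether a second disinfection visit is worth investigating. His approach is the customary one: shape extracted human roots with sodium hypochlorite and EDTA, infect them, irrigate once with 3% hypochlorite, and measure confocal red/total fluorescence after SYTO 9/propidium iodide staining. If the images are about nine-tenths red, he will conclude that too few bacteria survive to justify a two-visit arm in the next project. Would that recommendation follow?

It would not, because some of that red would be there without any bacteria. Human root dentin prepared with hypochlorite and EDTA stains red when uninoculated, and more intensely with frequent hypochlorite use. His ratio counts this as dead cells, making the surviving share look smaller. He could drop the second visit while plenty of bacteria remain.

He should shape the roots under saline, use sonically activated 17% EDTA for the smear layer, and wash with ultrapure water. The roots will still become colonized. Since the test irrigation itself also produces background, he needs uninfected roots given that same irrigation, stain and microscope settings.

He should expect red in those controls. In the absence of standard separation criteria, the first thing to try is estimating the dentin signal from them and excluding it before recalculating the ratio. Wherever dentin and cells remain indistinguishable, he should measure survivors by culture.

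My recommendation is to keep the two-visit arm in the proposal, and remove it only when corrected images or colony counts show that one irrigation meets his disinfection target.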